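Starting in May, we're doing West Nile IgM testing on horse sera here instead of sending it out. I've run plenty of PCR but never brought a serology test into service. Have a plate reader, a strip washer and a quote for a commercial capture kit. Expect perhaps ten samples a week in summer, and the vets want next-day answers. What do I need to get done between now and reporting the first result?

Your main job is to verify that the kit performs in your hands. Start collecting sera now, because positives are scarce before summer. Ask your current referral lab for about 10 to 20 positives, including weak ones, and 20 to 30 negatives, including vaccinated horses.

- Before ordering, confirm that the kit is validated for horses, ask what its controls contain, and check shelf life, removable strips and any overnight incubation. Budget for small runs, where controls may use more wells than samples.
- Check the reader's filters, pipette calibration and washer dispensing and aspiration. Do a practice run, since poor washing is the usual beginner's problem.
- Set acceptance criteria first, such as at least 95% agreement and a between-run CV below 15%. Test the panel blind, then run a negative and a weak positive in triplicate on five days.
- Freeze single-use aliquots of that weak positive to chart on every run and check new lots. Report negatives only when it reads positive, since some capture kits use artificial controls that pass even if the antigen or detection antibody has failed.
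- Write the SOP, covering invalid runs and equivocal results, and settle notification, confirmation and proficiency requirements with your animal health authority.
- Prepare report comments. IgM supports recent infection, but recent vaccination occasionally produces positives, and an early negative warrants another sample in 7 to 10 days.

For next-day answers, set a morning submission deadline, run whenever samples are waiting and train a second person. Send all positives, equivocals and a few negatives out in parallel for the first month, and keep that lab as your backup.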